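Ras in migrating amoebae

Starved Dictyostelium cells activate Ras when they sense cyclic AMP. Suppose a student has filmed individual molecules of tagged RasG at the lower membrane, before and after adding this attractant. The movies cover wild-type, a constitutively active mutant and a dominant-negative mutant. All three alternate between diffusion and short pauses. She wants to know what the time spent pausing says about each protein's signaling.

It is tempting to equate pausing with activity, but any slow binding partner can cause a pause. Dominant-negative Ras holds on to its upstream exchange factor, so it may pause more than the active mutant. In EGF-stimulated human cells, the exchange factor SOS1 can be trapped roughly twice as much as the effector BRAF, which probably explains heavy trapping of inactive KRAS S17N. Evidence across laboratories is mixed, and the student must test whether amoebae behave similarly.

She should list the exchange factors and effectors of RasG and track them at matched times after cyclic AMP, below one molecule/µm². Each protein's trapped fraction is its paused time divided by its tracked time. A rough prediction for each variant is Σ pᵢfᵢ, where pᵢ is the share of time in a free or bound state and fᵢ is that state's trapped fraction. Unstimulated wild-type supplies the low reference.

Finally, she should measure GTP loading by pull-down and image RasG with its activator in two colors. Heavy pausing with low loading and colocalization suggests unproductive upstream binding.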